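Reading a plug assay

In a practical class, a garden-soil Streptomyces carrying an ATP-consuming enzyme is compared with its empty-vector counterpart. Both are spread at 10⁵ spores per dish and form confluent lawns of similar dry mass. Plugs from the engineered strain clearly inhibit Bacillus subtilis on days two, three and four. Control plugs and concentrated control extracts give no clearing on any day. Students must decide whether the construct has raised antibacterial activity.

The control remains inactive even as a full lawn. This matters because dense growth can induce antibiotics, probably through nutrient exhaustion, and so hide the effect of an ATP drain. When a crowded control gives large zones, the strains should be compared at about 10³ spores per dish. Here there is no such background, and the existing lawns can be read directly.

Measure each zone across two perpendicular diameters, average by plate, and compare the strains on the same day. Verify that uninoculated medium gives no clearing, and confirm the result with independent cultures. Since biomass is similar, a reproducible difference supports the conclusion that the construct increases antibacterial activity.

Record the control as below the detection limit. Do not calculate a fold increase, because an absent zone supplies no concentration to divide by.

The influence of density is not firmly established, and reports from different laboratories disagree. Inspect the control afresh for each new isolate. This one needs no sparser plating.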